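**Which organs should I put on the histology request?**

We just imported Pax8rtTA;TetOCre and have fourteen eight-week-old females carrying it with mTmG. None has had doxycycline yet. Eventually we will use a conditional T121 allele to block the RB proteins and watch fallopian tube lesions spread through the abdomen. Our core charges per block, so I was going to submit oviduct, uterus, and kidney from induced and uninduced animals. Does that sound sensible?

**Best answer:** Pay for thymus blocks before uterus or kidney, and above all get them from the uninduced mice.

Your list follows Pax8 expression. It should also cover known leak sites and places where T121 could cause disease. This line can look perfectly tight in the oviduct while recombining in thymic epithelium with no drug at all. Blocking all three RB proteins makes that epithelium proliferate, and the enlarged organ compromises breathing. You could lose most of a cohort in around two months, before widespread metastasis develops.

Here is how I would use your mice.

1. Make oviduct, ovary, and thymus the core request. Add uterus and kidney if funds allow.
2. Put seven females on water containing 2 mg/mL doxycycline for two weeks. House the other seven separately on ordinary water.
3. Dissect both groups at the same age and take matching organs. Without untreated thymus, you cannot distinguish leak from off-target induction.
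4. Ask for a keratin or EpCAM co-stain on thymic sections. Report GFP-positive epithelial cells over all epithelial cells, since including thymocytes would bury the signal.
5. Give each tissue its own verdict. You will probably see green oviduct only after treatment, no green ovarian surface, and green thymic epithelium either way. There is little published on this, so rely on your own counts.

If the thymus is green, its normal size in mTmG mice means little. Breed a small T121 group, induce half, and monitor breathing through your intended endpoint. Weigh and section their thymi alongside those of Cre-negative littermates.

Should they overgrow, cutting the dose will achieve nothing. You can restrict yourself to early lesions, validate an Ovgp1 driver, or recombine oviduct organoids in vitro and implant them in the ovarian fat pad.

The risk depends on the alleles. Rb1 deletion alone may be cushioned by p107 and p130, and Brca/Pten/Trp53 deletion with this driver is not known to enlarge the thymus, though subtler immune effects remain untested.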